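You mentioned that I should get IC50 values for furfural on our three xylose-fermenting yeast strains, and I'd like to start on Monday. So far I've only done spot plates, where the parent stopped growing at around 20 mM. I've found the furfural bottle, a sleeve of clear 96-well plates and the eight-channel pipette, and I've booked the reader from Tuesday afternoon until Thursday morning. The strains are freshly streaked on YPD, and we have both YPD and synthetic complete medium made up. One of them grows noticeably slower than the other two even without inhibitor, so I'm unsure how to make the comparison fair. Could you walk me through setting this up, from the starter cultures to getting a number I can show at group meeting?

Run one dose-response plate and normalize each strain to its own untreated control, which accounts for the slow grower. Use synthetic complete with 2% glucose for consistency, and try xylose later.

- On Monday, start 5 mL overnights at 30 °C, the slow strain first.
- On Tuesday morning, dilute to OD 0.2, or 0.3 for the slow strain, and grow for four to five hours.
- In the fume hood, make fresh 60 mM furfural by adding 50 µL to 10 mL of medium. If the bottle's contents are dark brown, get fresh stock. Prepare 0, 5, 10, 15, 20, 30, 40 and 60 mM solutions.
- Gently mix 100 µL of each with 100 µL of cells at OD 0.2, giving 0 to 30 mM. That's enough cells to settle into an even lawn, whereas very thin inocula form microcolonies that make replicates disagree. Triplicates take 72 wells, leaving 24 for matching blanks.
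- Seal with clear film, since furfural is volatile, and read OD600 every 15 minutes for 40 hours at 30 °C. Shaking can clump yeast, so leave it off unless your reader keeps them suspended. Check afterward that growth was even.

Subtract blanks, calculate exponential growth rates, and fit percent of control against concentration with a logistic curve. The IC50 is where it crosses 50%. Report lag too, because yeast detoxify furfural and can recover to near-normal rates. If that happens, or strongly inhibited wells give no usable rate, fit OD at the time each strain's control reaches late exponential phase instead.

Show this run as preliminary, then repeat twice for error bars.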